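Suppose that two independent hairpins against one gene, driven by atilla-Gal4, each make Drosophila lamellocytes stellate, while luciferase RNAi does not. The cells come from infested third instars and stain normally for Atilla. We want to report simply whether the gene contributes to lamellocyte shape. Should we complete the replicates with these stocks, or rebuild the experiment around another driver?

Silencing here begins late in a rapidly forming cell, so some protein made beforehand probably survives. Such leftovers can conceal a requirement. This is one reason to screen lamellocytes with Tep4-Gal4, which starts in progenitors and is stronger than atilla-Gal4 even after differentiation.

Depletion may well be incomplete in this experiment too. But surviving protein would soften a defect, and could not create one. Both hairpins already change the shape, and the question does not concern how severe complete loss would be. A stronger driver would leave the answer at yes.

Complete the replicates with atilla-Gal4, measure circularity against the luciferase control, and report that the gene contributes to lamellocyte shape.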